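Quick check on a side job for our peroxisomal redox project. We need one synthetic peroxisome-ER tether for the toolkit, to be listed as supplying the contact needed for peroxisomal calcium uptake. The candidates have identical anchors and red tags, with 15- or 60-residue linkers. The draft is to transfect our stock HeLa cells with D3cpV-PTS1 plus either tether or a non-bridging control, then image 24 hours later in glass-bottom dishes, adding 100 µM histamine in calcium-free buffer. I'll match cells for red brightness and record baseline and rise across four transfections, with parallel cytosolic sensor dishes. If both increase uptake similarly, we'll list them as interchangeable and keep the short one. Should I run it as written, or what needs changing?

The recording is a FRET change inside peroxisomes after ER calcium release, whereas the toolkit entry says that a construct supplies the contact needed for uptake. The first steps between these are well covered. Calcium-free buffer removes influx, the cytosolic dishes would expose a tether that substantially alters release, and baseline readings would reveal different starting points on the sensor's curve. Unimported sensor could contribute cytosolic signal at 24 hours, but identical anchors give little reason to expect unequal import. Matching red brightness is a reasonable control for dose, and four transfections should resolve a large effect.

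The weak step is from increasing uptake to supplying the contact. Stock HeLa cells already hold many peroxisomes against the ER, largely through ACBD5 and the VAP proteins. The signal therefore pools transfer at native and synthetic junctions. A construct could raise it by forming a working junction itself, or simply by holding the organelles together so that more native junctions form. The non-bridging control does neither, so it cannot separate these explanations.

That matters here because linker length is the only variable. Fifteen residues span about 5 nm at full stretch, against about 20 nm for sixty, although flexible linkers usually sit shorter and the tags add distance. The tighter gap might exclude the bulky IP3 receptor while still encouraging functional native contact beside it. Both constructs could then look alike in stock cells, and you would keep the one that fails when someone needs it to replace a missing contact. More replicates would not expose that, but removing the native tether would test it directly.

Change the host: run the same comparison in ACBD5-knockout HeLa, with parental cells as the rescue benchmark. Confirm that knockout cells carrying the non-bridging control have reduced uptake, since the listing depends on that deficit. Call the tethers interchangeable and keep the short one only if both restore uptake similarly. Failure of the short linker is only a risk, but I am confident stock cells cannot support the claim.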